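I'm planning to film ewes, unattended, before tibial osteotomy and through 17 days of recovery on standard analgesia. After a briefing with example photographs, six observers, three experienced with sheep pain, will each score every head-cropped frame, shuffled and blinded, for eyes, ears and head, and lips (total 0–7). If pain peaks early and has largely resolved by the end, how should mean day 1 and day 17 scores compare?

Only three of your six observers know sheep pain, and deciding whether an eye is tightened or a lip is tense takes judgement, so I'd expect some to score consistently higher than others. Could that distort the comparison between days? It could if different people scored different days, or if they knew which frames came just after surgery. But everyone scores every frame, shuffled and blinded, so a generous scorer lifts both means and the offset largely cancels. The novices might be noisier or use less of the scale, which could narrow the gap a little, but they've had the briefing, and averaging six people damps that noise. I can't see it erasing or reversing a real change.

So the day 1 mean should be clearly higher than the day 17 mean. Standard analgesia will blunt the early peak, though it is unlikely to abolish pain after an osteotomy. By day 17, I'd expect scores back near the preoperative level, which needn't be zero, since comfortable ewes also pick up the occasional point.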